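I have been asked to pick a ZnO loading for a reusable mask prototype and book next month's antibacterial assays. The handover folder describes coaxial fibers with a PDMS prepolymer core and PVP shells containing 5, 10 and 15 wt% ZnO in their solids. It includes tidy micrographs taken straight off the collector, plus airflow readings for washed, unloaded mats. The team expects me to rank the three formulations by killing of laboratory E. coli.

First I need to move ZnO addition to after curing and washing, because all three candidates could end up airtight. Those micrographs show only that PVP holds its shape. Without it, the silicone may fuse, even with a mere 1 wt% or so of ZnO remaining. A film could still win my antibacterial ranking. The evidence is narrow and the mechanism unsettled, so I will cure, wash and flow-test the existing samples.

For new candidates, I will spin particle-free onto mesh at 100 °C, cure there for 24 hours, and rinse three times in ethanol. Supported mats will go into isopropanol containing 0.2 mg/mL ZnO, supplying 4, 9 or 14% of membrane mass. Dividing ZnO mass by concentration gives 20, 45 or 70 mL per 100 mg mat. Each gets two hours at 365 nm and 5 mW/cm², followed by rinsing and drying.

I will book assays for unfused mats passing about 80–180 L/(m²·s) at 100 Pa, with several blanks alongside. My pick will be the lowest loading that adequately beats a UV-exposed blank. Particle capture needs its own measurement.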